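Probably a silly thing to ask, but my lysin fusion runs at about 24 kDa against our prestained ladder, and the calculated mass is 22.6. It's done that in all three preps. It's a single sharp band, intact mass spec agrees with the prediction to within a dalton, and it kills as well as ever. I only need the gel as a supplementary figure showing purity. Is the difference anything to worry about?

No, that's nothing to worry about. A 1.4 kDa difference is about 6%, well within the normal error of SDS-PAGE. Prestained markers only give approximate sizes, and lysin fusions often run a little high, particularly if they carry a cationic peptide. Your intact mass is far more accurate than the gel and confirms that you have the right protein.

Use the gel as it is, with the ladder labelled and the whole lane shown. The legend could read: "The purified fusion migrates at approximately 24 kDa; its calculated mass of 22.6 kDa was confirmed by intact mass spectrometry." Add the amount loaded and the stain so that readers can judge the purity.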